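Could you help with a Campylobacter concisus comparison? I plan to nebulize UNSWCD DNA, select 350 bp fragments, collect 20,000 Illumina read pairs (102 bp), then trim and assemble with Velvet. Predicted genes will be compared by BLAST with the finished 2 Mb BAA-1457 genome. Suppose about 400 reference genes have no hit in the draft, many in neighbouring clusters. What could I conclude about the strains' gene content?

Let's first work out how much sequence we have. Twenty thousand pairs, at 204 bases per pair, give about 4.1 Mb. Across a genome of roughly 2 Mb, that is twofold coverage before trimming. We are comparing this with a finished genome, so missing data occur on only one side, and every gene we fail to recover looks like a gene the strain lacks.

How big is that effect? With perfectly random sampling at twofold coverage, about 13% of bases are never read. Velvet needs much more than a single read, because it builds contigs from overlapping k-mers. With k set to 31, our k-mer coverage is only about 1.4, where real sequence is hard to distinguish from errors. We would get short scraps, lose many to coverage and length cutoffs, and lose more at gene prediction. Our 400 genes are roughly a fifth of the reference, and these losses could easily produce that many, or considerably more, even if we resequenced BAA-1457 itself.

Does the clustering rescue us? Real genomic islands do come in blocks, and C. concisus is diverse enough that some absences are probably real. But poorly recovered stretches also take out neighbouring genes, particularly where base composition reduces coverage. Clusters give us places to look, without separating the two explanations.

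So we cannot conclude that UNSWCD lacks those 400 genes, or estimate the true difference from this draft. Convincing hits show that genes are shared, while the missing ones remain undetermined. We should collect roughly 500,000 to a million pairs for 50- to 100-fold coverage, reassemble, and check that nearly all conserved single-copy genes are recovered. We can then call a region absent when it has no match in either the contigs or the raw reads, ideally with a contig or PCR product joining its two flanks.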